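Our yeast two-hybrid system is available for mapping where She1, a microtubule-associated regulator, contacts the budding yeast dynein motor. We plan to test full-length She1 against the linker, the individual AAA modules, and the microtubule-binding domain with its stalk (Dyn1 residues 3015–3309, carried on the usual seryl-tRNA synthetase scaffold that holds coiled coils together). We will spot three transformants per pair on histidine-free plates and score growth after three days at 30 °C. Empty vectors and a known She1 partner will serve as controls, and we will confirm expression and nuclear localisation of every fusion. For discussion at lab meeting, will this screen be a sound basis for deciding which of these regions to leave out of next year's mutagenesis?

Leaving a region out means trusting a negative result, so a blank spot has to carry more weight here than a growing one. Growth without binding, through autoactivation or leaky HIS3 expression, should show up with your empty vectors. Absent or mislocalised protein is also covered, and the known partner shows that your She1 fusion can bind something.

None of those checks shows that a dynein fragment has the shape She1 recognises. The two stalk helices slide between registers during the ATPase cycle, switching the microtubule-binding domain between strong and weak binding conformations. The seryl-tRNA synthetase scaffold holds those helices together, but in doing so it favours one register, set by the fusion junctions. If She1 prefers the other conformation, a well-expressed, nuclear, properly folded construct could give no growth despite containing the real contact site. I cannot tell which state yours adopts from the boundaries alone. This matters especially because She1 sits on microtubules, making that domain its most accessible target.

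The individual AAA modules have a related weakness. They normally pack against each other, with nucleotide sites formed between neighbours, and the linker docks across the ring. Separating them can disrupt folding or split a binding surface in two. Three transformants would reproduce the same misleading negative, since all carry the same construct.

There is also the missing support of the microtubule. Two proteins bound side by side on the lattice are at high local concentration, so a functionally important contact can be quite weak. At a reporter promoter, that contact might never support growth within three days.

My view for lab meeting is that the screen can nominate regions, but is not a sound basis for excluding them. I am confident of that limitation, although any particular fragment might work. Test the stalk construct in both strong and weak binding registers, and keep negative regions, especially the microtubule-binding domain, on the mutagenesis list unless binding experiments with the intact motor rule them out.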